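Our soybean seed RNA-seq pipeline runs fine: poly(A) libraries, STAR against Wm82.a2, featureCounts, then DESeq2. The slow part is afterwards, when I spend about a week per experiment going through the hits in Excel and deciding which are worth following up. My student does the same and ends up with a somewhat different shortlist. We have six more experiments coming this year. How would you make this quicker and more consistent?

I'd turn your judgement into written rules and run them as one R script after DESeq2. Spend an afternoon with your student comparing your last shortlists, since the disagreements will reveal the criteria you each use without saying so.

Start with adjusted p below 0.05, an absolute apeglm-shrunken log2 fold change above 1, and a mean of at least 50 normalized counts in either group. Then rank by a simple score for effect size, replicate consistency and relevance to your question, agreed before seeing the results.

Build one reusable Wm82.a2 annotation table from Phytozome and SoyBase, with descriptions, Arabidopsis best hits, GO terms, transcription factor families, seed expression and duplicate partners. That replaces most of the looking up. Wm82.a2 lists dozens of ribosomal DNA segments as genes, which can pass those cutoffs together if leftover rRNA differs between groups. Mark them once by BLAST against rRNA sequences (start at 90% identity over 100 bases), drop them before DESeq2 and tally them separately.

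Have the script flag hits driven by one sample, runs of neighbouring genes moving together, and organelle matches. Also plot a few maturation and seed coat markers, because small staging or dissection differences produce convincing false leads.

Output a Quarto report with count plots for the top 50. Review those independently, recording a reason for every override. If the lists run to thousands, group genes by pathway or expression pattern first and pick representatives.

Tune the rules on two old experiments, checking that they recover genes you validated, then freeze them. Expect a week to set up and about half a day per experiment afterwards.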